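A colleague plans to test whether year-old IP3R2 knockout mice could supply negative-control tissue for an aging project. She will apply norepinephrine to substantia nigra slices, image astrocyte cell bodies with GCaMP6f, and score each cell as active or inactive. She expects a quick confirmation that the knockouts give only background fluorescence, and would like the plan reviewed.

The expectation needs checking. In the neighboring ventral tegmental area of young adults, norepinephrine can activate most knockout somata in slices, producing a plateau about a third as high as wild-type oscillations. Her region and age may behave differently, but yes-or-no scoring would conceal such a reduction. Labs also disagree on whether wild types there respond, so she should first confirm responses in her own wild-type littermates. She should then normalize to pre-drug fluorescence and compare amplitude, first-minute area and shape before accepting the knockouts as negative controls.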